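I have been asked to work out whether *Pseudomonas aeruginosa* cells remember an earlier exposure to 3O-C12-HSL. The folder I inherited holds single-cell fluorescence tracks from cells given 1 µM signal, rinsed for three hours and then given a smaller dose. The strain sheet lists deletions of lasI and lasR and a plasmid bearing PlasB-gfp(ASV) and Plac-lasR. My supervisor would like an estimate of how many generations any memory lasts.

Fluorescence records GFP made over many preceding hours, and signal can induce it only where LasR is available. Both facts matter before I call anything memory.

Plac-lasR can fail to give detectable activity in this organism, so these tracks might contain only background. I'll expose this strain and a reporter-carrying ΔlasI strain to solvent or 1 µM for six hours. Unless complementation is evident, I'll work with the one that retains chromosomal lasR.

Even tagged GFP may have a half-life of roughly six hours here. It rises for hours and takes longer to clear, so a three-hour rinse could mimic memory. I'll fit A·exp(−kt) + background to induced cells in nutrient-free, signal-free buffer, then compare washout with passive loss at k plus the growth rate.

Nor can I assume the first pulse was maximal. I'll pilot log-spaced doses from 1 nM to at least 10 µM alongside solvent, verify a plateau and fill in around the midpoint. Findings elsewhere are mixed, so my own controls must decide.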